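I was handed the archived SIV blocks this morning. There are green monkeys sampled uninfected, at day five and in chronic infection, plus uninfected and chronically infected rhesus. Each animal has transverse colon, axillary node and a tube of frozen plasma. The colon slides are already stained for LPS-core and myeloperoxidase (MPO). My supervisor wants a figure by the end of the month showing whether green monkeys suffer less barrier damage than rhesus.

These two species start from different baselines. Healthy green monkey colon holds more LPS and MPO than healthy rhesus colon, as much as some chronically infected rhesus, with the epithelium intact and the nodes nearly clean. If I simply rank raw values, I could call healthy animals damaged. Perhaps their phagocytes hold LPS and tolerate it, but that is untested.

So I will score the uninfected animals first, averaging percent positive area over ten fields at 200×. The known baseline rests on few animals, which makes our own controls essential. Then I will plot change within each species, showing every animal. I expect flat LPS in green monkeys and a passing MPO rise at day five. Chronic rhesus will be my positive control.

I also need direct evidence. I will order claudin-3, trace four stitched stretches at 100×, and calculate the percentage of length damaged. The colons need an E. coli stain, and the nodes need both microbial stains. I will claim failure only where a rise, breaks and spread coincide, then check against plasma.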